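A cell biologist might assume that strong stress best reveals faults in building stress granules, which are clusters of RNA and protein. Yet in prostate cancer cells given an androgen receptor blocker, receptor knockdown delays granules only under mild stress. Strong stress probably overrides the defect.

Immunologists likewise trust normal T cell responses to added peptide as proof that a drug spares the molecules displaying it. Chloroquine can deplete those molecules unnoticed, probably because plentiful peptide still saturates the response. Both tests apparently have too much drive to register a loss.

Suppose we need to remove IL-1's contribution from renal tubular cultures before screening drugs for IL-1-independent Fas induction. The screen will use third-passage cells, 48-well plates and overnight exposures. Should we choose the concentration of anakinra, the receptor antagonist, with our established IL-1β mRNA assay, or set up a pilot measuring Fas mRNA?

This screen also relies on partly suppressing an input, and outputs near their ceiling ignore such reductions. Leftover IL-1 signaling could sustain Fas as strong stress sustains granules, so drugs acting through IL-1 would be misfiled as independent.

Run the pilot. Genes sharing a receptor can saturate at very different doses, and anakinra can lower IL-1β mRNA tenfold without lowering Fas, probably because Fas needs only tens of pg/ml of ligand.

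1. Dilute recombinant IL-1β until overnight Fas induction disappears.
2. Select a challenge that fully induces Fas and covers plausible endogenous exposure.
3. Seek a nontoxic anakinra concentration that returns Fas to near baseline under that challenge.
4. Include the challenge, with and without anakinra, in every run. If Fas is not blocked, leave the hits unclassified.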